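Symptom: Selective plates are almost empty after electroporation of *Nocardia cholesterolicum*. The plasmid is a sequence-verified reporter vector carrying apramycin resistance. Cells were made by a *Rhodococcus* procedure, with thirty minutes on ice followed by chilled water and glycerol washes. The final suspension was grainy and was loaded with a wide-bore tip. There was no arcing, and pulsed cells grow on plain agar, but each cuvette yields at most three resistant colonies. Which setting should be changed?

Change the wash temperature first. Ice-cold washing can make this organism clump, even if a relative tolerates it, and graininess is the warning. Aggregates probably keep DNA from the inner cells and receive the pulse unevenly, which a different voltage is unlikely to cure.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion (BHI) with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Without icing the flask, spin at 2,400 × g for 10 minutes at 15 °C.
3. **Use room-temperature solutions for every wash:** three in deionized water, then one in 10% glycerol. Keep the same spin speed and time. The volume is not established, but 50 mL is reasonable. Check each resuspension for lasting clumps.
4. Take up the pellet in 0.75 mL of 10% glycerol and only now put it on ice. Use it at once, as freezing is unvalidated.
5. Pulse 40 µL with 5–6 µg of plasmid in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω.
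6. Recover in 400 µL of BHI for two hours at 30 °C. Plate on 50 µg/mL apramycin and allow three to five days.
7. Confirm that a no-DNA control is blank and verify colonies by PCR. Retest negatives, because colony PCR can miss true transformants.

Expect modest yields. The evidence is limited to one strain, clumping is not a proven cause, and these settings are not known optima. To check, divide a culture between cold and room-temperature washes, match final densities, and chill both equally before pulsing. Compare them microscopically and calculate efficiency as colonies ÷ (µg DNA × fraction plated), repeating with independent cultures. Survival counts can mislead, since an entire clump produces one colony.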